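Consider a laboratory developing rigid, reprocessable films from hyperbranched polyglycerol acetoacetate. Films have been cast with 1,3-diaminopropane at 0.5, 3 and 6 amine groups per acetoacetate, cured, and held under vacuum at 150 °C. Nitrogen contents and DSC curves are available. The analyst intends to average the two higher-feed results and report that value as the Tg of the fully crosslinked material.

This design skips the region where Tg is likely to be highest. Averaging is reasonable for long diamines, because stripping drives pendant amines to form bridges and Tg reaches a plateau. Before assuming that behavior, calculate the ring available to a singly attached diamine: a spacer of n atoms gives n + 3 members. Diaminopropane gives six. Its free end can apparently add to its own enamine, forming a cyclic aminal that withstands stripping and connects nothing. Tg consequently peaks near stoichiometry and declines with large excess.

Prepare additional films at ratios of 1.0, 1.2, 1.4, 1.8 and 2.5, with a parallel long-diamine series. Report the maximum Tg, its feed and the transition width. Compare infrared spectra before and after stripping. Renewed ester absorption at 1739 cm⁻¹ and a band near 1238 cm⁻¹, without the ketone at 1714 cm⁻¹, point toward aminal.

Stoichiometric nitrogen content does not establish full crosslinking, since rings also retain nitrogen. The aminal assignment rests on indirect evidence, so test the network by swelling or rubbery modulus.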